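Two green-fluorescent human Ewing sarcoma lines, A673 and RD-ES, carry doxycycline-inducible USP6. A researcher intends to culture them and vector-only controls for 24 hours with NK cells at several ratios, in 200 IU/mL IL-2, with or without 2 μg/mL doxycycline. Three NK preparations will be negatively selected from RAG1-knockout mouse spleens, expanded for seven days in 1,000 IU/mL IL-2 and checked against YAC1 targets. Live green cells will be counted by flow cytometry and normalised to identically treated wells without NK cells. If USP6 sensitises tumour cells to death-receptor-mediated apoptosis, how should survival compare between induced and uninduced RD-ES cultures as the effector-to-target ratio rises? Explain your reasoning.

We first need to know whether mouse NK cells can engage human death receptors. Mouse IFN-γ acts poorly on human cells, so we lose any amplification through that cytokine. However, mouse TRAIL and Fas ligand do activate human receptors, and IL-2-expanded NK cells express them. RAG1 loss leaves NK cells functional, so the route we need is available.

Could perforin killing hide the difference? It would have to remove nearly all targets at every ratio. That may happen at the top of the titration, but lower ratios over 24 hours should leave room for slower death-receptor killing.

We might also wonder whether doxycycline or USP6 simply reduces growth. Our identically treated NK-free wells largely divide that out, while the vector controls reveal any doxycycline effect on NK activity.

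So we expect both RD-ES curves to start at 100% and fall as the ratio rises, with induced cultures falling sooner and reaching half survival at a lower ratio. The gap should be clearest at low to intermediate ratios and narrow if killing approaches completion. Vector-only curves should nearly overlap with and without doxycycline. That pattern would support sensitisation, and blocking TRAIL or Fas ligand would establish the route.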